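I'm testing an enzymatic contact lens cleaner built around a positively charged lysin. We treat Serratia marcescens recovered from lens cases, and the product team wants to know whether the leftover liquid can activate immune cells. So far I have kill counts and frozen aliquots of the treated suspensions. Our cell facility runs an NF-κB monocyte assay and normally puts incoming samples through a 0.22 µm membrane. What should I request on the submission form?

Liquid like yours forms when ruptured bacteria spill endotoxin, wall fragments and DNA around a positively charged enzyme. These may stick together in particles larger than the facility's filter pores, so routine handling could return a negative result for residue that really does activate cells.

Request that the suspension be resuspended and tested without filtering or spinning, with a filtered split on the same plate. To show that it is fit for cell culture, quench the lysin in a sample of each portion and culture 100 µL at 37°C at least overnight. No growth means fewer than roughly 10 CFU/mL. Growth calls for a stronger treatment. If survivors make filtration unavoidable, state that total activity may be underestimated.

Ask for triplicate dilutions, a 20-hour exposure with antibiotics that cover your Serratia, and a viability readout. Controls should include vehicle, unused cleaner and a reference agonist. Have each signal divided by the vehicle signal, and give the product team the unfiltered figure if the split reads lower. Little is known about how widely this loss occurs, and the pair will show whether your cleaner is affected.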